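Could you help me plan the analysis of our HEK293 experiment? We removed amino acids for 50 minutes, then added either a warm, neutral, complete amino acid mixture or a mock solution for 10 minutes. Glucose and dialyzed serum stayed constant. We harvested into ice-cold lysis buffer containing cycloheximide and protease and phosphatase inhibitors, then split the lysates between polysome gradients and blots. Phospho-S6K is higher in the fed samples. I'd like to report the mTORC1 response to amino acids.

You can analyze this in the usual way. Cycloheximide complicates such experiments when living cells sit in it, because they stop replenishing NPRL2, part of the GATOR1 complex that inhibits mTORC1. Your cells met the drug only at lysis, after responding to amino acids you supplied directly, so that concern does not arise.

Quantify unsaturated bands, divide phospho-T389 by total S6K for each sample, and compare fed with mock-treated cells across independent replicates. Report the increase as the amino acid response. You do not need an NPRL2 time course.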